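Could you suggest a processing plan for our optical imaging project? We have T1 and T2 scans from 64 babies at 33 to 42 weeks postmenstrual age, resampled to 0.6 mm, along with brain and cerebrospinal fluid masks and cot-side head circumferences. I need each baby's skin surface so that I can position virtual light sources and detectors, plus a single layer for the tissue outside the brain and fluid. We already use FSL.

Build the surface by thresholding T1. Giving FSL Betsurf both contrasts can nearly double its average scalp error, possibly because the skin edge is fainter on T2. Even T1-only Betsurf can miss locally by around a centimetre, enough to misplace a detector.

1. Drop scans whose scalp is cropped or distorted by movement or swelling.
2. Find the threshold maximising w0 × w1 × (m0 − m1)², where w and m are the voxel fraction and mean intensity on each side.
3. Fill the mask in all three planes and take its one-voxel boundary. Subtract brain and fluid from the filled mask to get your combined skull and scalp layer.
4. Trace about three babies at each of four ages, with colleagues repeating two.
5. Measure nearest-boundary distances both ways against the tracings, for thresholding and T1-only Betsurf. Plot each baby's mean, 95th percentile and maximum against age.
6. Where means are similar, choose the smaller extremes, then check circumferences against your tape values for offset.

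The supporting evidence is limited, so let your tracings decide whether T2 ever earns a place.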